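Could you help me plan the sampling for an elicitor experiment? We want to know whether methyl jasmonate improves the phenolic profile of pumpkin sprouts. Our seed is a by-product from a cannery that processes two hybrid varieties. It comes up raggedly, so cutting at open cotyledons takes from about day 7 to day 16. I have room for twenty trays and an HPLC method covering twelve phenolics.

Build the time of readiness into the design. Quick and slow sprouts can look equivalent yet differ chemically by more than your treatment effect, and the elicitor may act on only one group. Mixing them would obscure that, and any induced delay could masquerade as a phenolic response.

1. Sprout around 200 seeds of each variety and define an early and a late window.
2. Assign five trays to each variety and treatment, sown to yield at least 0.1 g of dry tissue in the leaner window.
3. Cut newly expanded sprouts daily, always taking the same organs and noting shoot and root lengths.
4. Keep each tray's two cohorts apart through counting, weighing, freeze-drying and extraction. This step matters most.
5. Model every compound and class with elicitor, cohort, variety and their interactions, treating tray as random.
6. Present elicitor effects per cohort, with each cohort's proportion of dry mass.

This advice rests on sparse melon evidence. If a pumpkin pilot shows matching composition and responses in both windows, you can combine them afterward.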